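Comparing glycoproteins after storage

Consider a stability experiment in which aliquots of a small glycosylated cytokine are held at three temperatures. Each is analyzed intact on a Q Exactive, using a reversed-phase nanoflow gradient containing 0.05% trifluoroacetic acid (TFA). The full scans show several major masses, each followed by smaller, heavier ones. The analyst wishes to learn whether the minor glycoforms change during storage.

Some heavier peaks may be TFA adducts, which lie n × 113.993/z above their parent in m/z, for charge z and n from 1 to 3. Remove them before comparing samples.

On Exactive-family instruments, begin with All Ion Fragmentation (AIF) at its lowest energy. Gentle activation in the collision cell can strip most of the bound acid, even when maximum in-source collision-induced dissociation achieves nothing. The two settings do not share a scale.

Where some chromatographic resolution can be sacrificed, also substitute 0.05% difluoroacetic acid for all the TFA. Together, these changes can make adducts almost undetectable. Merely diluting TFA, or mixing the acids, leaves adducts behind.

Support for this approach is limited, and source activation succeeds on some systems, so test each setting on and off. In triplicate, track unadducted intensity and the adducted-to-unadducted ratio for strong, medium and weak glycoforms, reselecting charge states for each condition. Confirm that AIF does not increase sialic acid loss (291.095 Da), which could be mistaken for storage damage. Then run every aliquot under the same conditions.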